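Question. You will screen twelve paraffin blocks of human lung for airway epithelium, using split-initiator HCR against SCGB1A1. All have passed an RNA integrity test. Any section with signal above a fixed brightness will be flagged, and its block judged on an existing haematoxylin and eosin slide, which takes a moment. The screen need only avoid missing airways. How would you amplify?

Model answer. Degraded RNA would be the usual fear, but these blocks have been tested.

Sensitivity calls for long amplification with plentiful reagent, a combination that can create signal without a target. In paraffin sections, overnight HCR at 60 nM can do so, probably through hairpin sticking or uninitiated polymerization. Where spot counts decide a cell's identity, that makes 6 nM worth trying.

To mislead, though, the added signal must be accepted as the answer. Here it can only flag an extra block, which histology will reject, and it cannot pull a real airway below a fixed cutoff. I would use the standard 60 nM of each hairpin overnight, at room temperature in darkness, without titrating.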